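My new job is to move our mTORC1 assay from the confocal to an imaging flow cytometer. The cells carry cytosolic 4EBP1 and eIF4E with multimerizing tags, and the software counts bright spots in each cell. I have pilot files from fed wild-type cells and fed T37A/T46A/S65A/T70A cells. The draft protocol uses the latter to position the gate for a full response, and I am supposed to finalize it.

That gate would probably sit too low. The four-alanine reporter gains further spots when mTORC1 is blocked, whichever instrument counts them. I need a standard with alanine at every 4EBP1 serine and threonine, with the less characterized RAIP-to-alanine mutant as my fallback.

Since results elsewhere are inconsistent, I will run wild type and both the old and new standards after roughly 12 hours in vehicle or 50 nM Torin1, comparing equally bright cells. Only a standard that stays equally high in both tubes gets to define my gate.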